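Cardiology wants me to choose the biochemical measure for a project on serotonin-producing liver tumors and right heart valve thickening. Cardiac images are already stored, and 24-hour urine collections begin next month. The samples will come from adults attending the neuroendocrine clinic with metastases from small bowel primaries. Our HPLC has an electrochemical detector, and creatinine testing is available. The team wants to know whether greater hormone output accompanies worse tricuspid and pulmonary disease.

Urinary 5-HIAA is the usual choice, so I should ask whether anything argues against it. I know it can disappoint in mice with these tumors, staying near baseline while the right valves remodel, perhaps because mice also glucuronidate serotonin. There I would use ln(serotonin/creatinine) in 24-hour urine. That finding has thin support and varies among labs, so anyone working in mice should check both analytes.

These samples come from clinic patients, however. In people, oxidation to 5-HIAA is the dominant route of serotonin disposal, and its excretion is an established marker in carcinoid disease. I will go ahead with the standard test.

1. I will send out our preparation sheet, which excludes foods such as bananas, pineapple, avocados and walnuts before and during collection because they raise the result.
2. I will ask the clinicians to review interfering medicines and supplements, and to record somatostatin analog treatment and kidney function.
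3. Patients will discard the first morning void, note the time, and save all urine through the same time the next morning, including that final void. They will keep the container cold and use our usual acid preservative.
4. On receipt, I will record the total volume and duration, and use creatinine excretion to help judge completeness.
5. I will measure 5-HIAA with our validated HPLC procedure and routine quality controls.
6. I will multiply concentration in mg/L by the 24-hour volume in liters, and compare daily excretion with our reference interval.
7. I will plot excretion against tricuspid and pulmonary disease grades, assigned without knowledge of the chemistry, and report rank correlations with confidence intervals.

I also need the interval between imaging and collection, since treatment can lower secretion while old valve damage persists. Nothing here calls for replacing 5-HIAA with urinary serotonin, so I can order the containers today.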